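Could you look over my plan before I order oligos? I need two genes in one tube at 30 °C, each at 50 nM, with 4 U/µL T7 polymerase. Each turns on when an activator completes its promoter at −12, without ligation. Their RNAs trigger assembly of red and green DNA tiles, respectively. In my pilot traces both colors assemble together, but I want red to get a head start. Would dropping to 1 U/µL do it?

Less enzyme would delay both colors. Give the genes different speeds by choosing which strand carries each nick.

For red, order a continuous non-template strand spanning docking arm, promoter and transcribed region. End the template strand at −12, its 3′ terminus, and let the activator complete that strand while pairing firmly with the arm. Although this interrupts the strand being copied, it should run almost like an unbroken promoter.

For green, leave the template strand whole and let the activator complete the non-template strand. Budget for a response taking around twice as long, with no change to the promoter sequence. Use distinct docking arms and at least 50 nM of each activator.

Before combining them, test each transcript in both layouts, alongside intact and no-activator samples, using one enzyme batch. Record onset and half-response times at 1–4 U/µL and up to about 100 nM DNA. The ordering is better established than the exact ratio, so check in the mixed reaction that the head start is enough to separate assembly.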